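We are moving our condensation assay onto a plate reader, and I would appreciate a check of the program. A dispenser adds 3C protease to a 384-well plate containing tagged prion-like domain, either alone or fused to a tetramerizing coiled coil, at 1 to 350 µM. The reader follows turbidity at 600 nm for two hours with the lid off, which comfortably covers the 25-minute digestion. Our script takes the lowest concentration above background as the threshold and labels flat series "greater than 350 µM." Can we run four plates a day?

Your run ends at two hours, yet one construct has no oligomerizing partner. An isolated prion-like domain can take 10–12 hours after cleavage to start condensing, so a flat trace may come from a well that is above its threshold. Turbidity is subject to that delay just as microscopy is.

Plan on overnight plates. Apply an optical seal immediately after dispensing, so that evaporation cannot concentrate the protein, and hold the temperature constant. Verify cleavage in spare wells. Keep the early reads for kinetics, but calculate both thresholds from the same read at 12 hours or later. Read again at 24 hours, and extend the run if the boundary is still moving downward. Inspect the wells under a microscope, because aggregates also scatter light and settled droplets can be missed.

Have the script label short, flat runs "no signal by two hours, threshold undetermined." For late reads, report an apparent threshold between the highest clear and lowest droplet-containing concentrations. Delays vary between proteins, so you can shorten the program if your own time course shows that both boundaries settle sooner.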